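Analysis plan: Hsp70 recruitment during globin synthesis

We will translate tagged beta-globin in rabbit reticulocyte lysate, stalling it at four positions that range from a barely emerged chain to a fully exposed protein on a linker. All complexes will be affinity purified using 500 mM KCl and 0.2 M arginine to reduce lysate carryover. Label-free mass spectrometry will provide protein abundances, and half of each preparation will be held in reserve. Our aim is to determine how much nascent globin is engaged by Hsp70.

We will establish where Hsp70 sits before assigning any of it to globin. The wash can detach the 40S subunit and may turn uncovered 60S segments into chaperone substrates, so the recovered amount is not a safe minimum for chain binding.

Reserved material will be exchanged into arginine-free HEPES containing magnesium and 100 mM KCl, then crosslinked with 1 mM DSBU for one hour at 25 °C. Spectra will be searched against globin, all ribosomal proteins and all co-purifying factors. Hsp70 partners will be classed as chain, tunnel exit or subunit interface. Globin links to exit proteins such as uL29 will verify that the chain is detectable.

We will also express iBAQ abundances relative to the large-subunit mean, expecting globin near one. Depleted 40S proteins with recovered eIF6 will indicate an open interface.

Length-dependent Hsp70 occupancy with direct globin links will count as engagement. Constant occupancy with only ribosomal links will be reported as probable background, leaving engagement unresolved. The proposed mechanism is inferred from limited human evidence, so a mildly washed preparation will help test its relevance to rabbit ribosomes.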